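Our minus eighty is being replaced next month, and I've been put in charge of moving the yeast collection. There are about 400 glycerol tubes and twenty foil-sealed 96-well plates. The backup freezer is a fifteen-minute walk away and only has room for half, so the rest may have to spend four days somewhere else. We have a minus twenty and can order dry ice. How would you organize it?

I'd put the plates and irreplaceable tubes in the backup freezer and hold the rest on dry ice. Avoid the minus twenty, where glycerol stocks can partly melt and lose viability.

Budget 5 to 10 kg per thick foam chest per day, with a second delivery midway and two days' reserve. Bury the boxes, top up daily, and keep the chests somewhere ventilated, never airtight or in a cold room.

Beforehand, map every box, check the foil seals, and streak your most precious strains as insurance. Move everything on dry ice, with plates bagged and flat, since thawing and lifted seals cause cross-contamination.

Let the new freezer hold temperature for 24 hours before loading, then streak a few stocks from each chest to confirm recovery.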